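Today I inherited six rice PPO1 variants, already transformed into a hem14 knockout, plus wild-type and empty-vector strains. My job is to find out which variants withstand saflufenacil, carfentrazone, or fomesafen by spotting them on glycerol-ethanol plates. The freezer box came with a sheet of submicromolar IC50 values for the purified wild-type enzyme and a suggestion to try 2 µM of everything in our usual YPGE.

A quick run at 2 µM could make all six variants look resistant simply because nothing gets inhibited. Effective plate doses can be 200–600 times the enzyme IC50, and the right pH differs by herbicide. My main task is finding conditions that stop wild type.

For a weak acid, entry probably follows the uncharged fraction, 1/(1 + 10^(pH − pKa)). With a pKa of 4.4, saflufenacil is about 96% uncharged at pH 3 but 2.5% at pH 6. Carfentrazone is weaker at pH 3, which that equation doesn't explain, so I have to test each compound.

1. I'll make YPGE at pH 3 and pH 6, adding acid after autoclaving and cooling so the agar doesn't degrade.
2. I'll prepare 100 mM stocks in DMSO. Saflufenacil starts at 5 mL per liter (500 µM) at pH 3, and carfentrazone at 1 mL per liter (100 µM) at pH 6. I'll look for precipitate and note whether our carfentrazone is the ester or the acid.
3. Each condition gets a herbicide-free partner with identical pH and DMSO, initially 0.5% and 0.1%, respectively. All complemented strains must grow there, and the empty vector must not.
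4. I'll run wild type alone through twofold dose steps at both pH values, keeping for each herbicide a combination that leaves almost no growth.
5. Only then will I spot variants beside wild type, with four biological replicates, scoring each against its partner plate.

Fomesafen may fail step 4 even at 500 µM, although it inhibits the enzyme strongly. Whether uptake, efflux, or metabolism is responsible is untested. In that event, I'll switch to enzyme or whole-plant assays for it.

These starting values have only qualitative support from one PPO1 in one yeast background, so my own titration decides. I won't use the final doses to rank the herbicides or predict field resistance.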